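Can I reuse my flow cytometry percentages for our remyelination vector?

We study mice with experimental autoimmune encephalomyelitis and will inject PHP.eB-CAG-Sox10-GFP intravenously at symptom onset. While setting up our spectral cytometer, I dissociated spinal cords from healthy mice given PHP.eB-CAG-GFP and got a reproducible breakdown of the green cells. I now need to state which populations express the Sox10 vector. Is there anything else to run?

The usual shortcut is to let a GFP vector stand in for the therapy, which wrongly assumes that capsid and promoter alone decide who expresses it. Inflammation alters the endothelium PHP.eB crosses, and a transcription factor can change its host cells. Your percentages could be far off, though only a direct test will tell for Sox10.

Run diseased mice with Sox10-GFP, injected at onset using your treatment dose and route. That is the essential group. Add diseased and healthy GFP-only mice, and sample about three and seven days later and at endpoint.

Gate each cell type first, then measure its GFP. Use counting beads, because infiltrating cells change your denominators. Dissociation loses many neurons, so also stain sections for cargo and cell markers, scoring lesions and spared tissue separately. Add independent lineage tracing if Sox10 might change identity.

Sort the GFP-negative fractions too, and assay vector genomes and vector-derived RNA. For later sequencing, compare matching cell types, since each vector's total green pool may contain a different mixture.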